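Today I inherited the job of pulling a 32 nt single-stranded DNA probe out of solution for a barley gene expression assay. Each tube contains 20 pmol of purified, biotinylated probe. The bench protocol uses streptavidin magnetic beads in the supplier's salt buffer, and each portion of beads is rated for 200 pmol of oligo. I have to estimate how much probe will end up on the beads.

A strand this short would worry me if PEG and isopropanol were driving it onto SPRI beads. At 7.5% PEG and around 40% isopropanol, nearly all of it would stay in solution. Here, though, biotin binds streptavidin, so capture does not rely on the strand being long enough to precipitate.

With tenfold spare capacity, I expect most of the 20 pmol to bind. I will follow the supplier's protocol unchanged, then subtract the probe left in the supernatant and washes from the input to confirm the loading.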